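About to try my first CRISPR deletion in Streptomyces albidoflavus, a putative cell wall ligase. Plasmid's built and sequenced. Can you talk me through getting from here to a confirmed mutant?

You'll conjugate the plasmid in, screen by PCR, cure it and confirm the clean strain, which takes about four to six weeks. I'm assuming an apramycin-resistant, temperature-sensitive Cas9 plasmid such as pCRISPomyces-2, carrying repair arms.

Transform E. coli ET12567/pUZ8002 and grow it with apramycin (50 µg/mL), kanamycin and chloramphenicol (25 µg/mL each) to an OD600 of 0.4 to 0.6. Wash 10 mL twice in LB and resuspend in 0.5 mL. Heat shock about 100 million spores in 2xYT at 50°C for 10 minutes, cool, mix with the donor and plate on SFM with 10 mM magnesium chloride. After 16 to 20 hours at 30°C, overlay each plate with 1 mL of water containing 1 mg apramycin and 0.5 mg nalidixic acid. Run a no-guide plasmid alongside, since that makes failure interpretable.

After four to seven days, restreak 10 to 20 exconjugants on both antibiotics, including small ones, as wall mutants may grow slowly. Induce Cas9 now if your vector requires it. Screen with primers outside the repair arms so the plasmid can't give a false positive, and include wild-type DNA. Adding 5% DMSO helps with GC-rich templates. Restreak any colonies giving both bands.

Cure positives by growing them without antibiotic at 37°C for one or two rounds, then patch single colonies to find apramycin-sensitive ones. Sequence the deletion junction and check that a PCR inside the gene is negative. Freeze two or three independent mutants, and complement with an integrated copy before attributing a phenotype to the gene. Genome sequencing is worthwhile too, as Cas9 can cause large rearrangements.

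If even the control gives no colonies, suspect conjugation or Cas9 toxicity, and try more spores or inducible Cas9. If only the targeting plasmid fails, or everything stays wild type, try a second guide. If a paralog might cover for your gene, also try selecting on high-sucrose agar such as LPMA and returning confirmed mutants promptly to SFM. It may not help in your species, but routine agar can fail to yield a wall mutant that grows well on it once established. Because a wall ligase could be essential, the next step is deletion with a guide-resistant second copy present, or CRISPRi.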